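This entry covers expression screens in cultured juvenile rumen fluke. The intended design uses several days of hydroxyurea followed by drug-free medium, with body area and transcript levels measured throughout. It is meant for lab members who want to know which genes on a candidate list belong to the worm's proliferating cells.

1. Never score recovery by size. Juvenile liver fluke enlarge three days after a week of 25 mM hydroxyurea, although EdU-positive nuclei remain scarce. Rumen fluke need their own check.
2. Give 24-hour EdU pulses and assay stem cell markers at washout and three and seven days later. Include age-matched untreated worms, since development can shift both readouts.
3. Require candidates to rebound only if labelling and markers both do, or you risk rejecting true hits.
4. Otherwise, omit that requirement and select by in situ overlap with a 24-hour pulse in untreated worms.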